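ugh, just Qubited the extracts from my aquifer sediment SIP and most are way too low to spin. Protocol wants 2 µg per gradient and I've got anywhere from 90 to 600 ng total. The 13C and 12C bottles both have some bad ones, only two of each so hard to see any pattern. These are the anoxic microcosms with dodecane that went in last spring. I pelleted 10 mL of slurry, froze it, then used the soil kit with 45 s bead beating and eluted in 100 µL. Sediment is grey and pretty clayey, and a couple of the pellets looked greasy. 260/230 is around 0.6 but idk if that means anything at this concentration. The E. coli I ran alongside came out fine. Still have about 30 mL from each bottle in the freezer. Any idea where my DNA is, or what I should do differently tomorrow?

My bet is that much of your DNA is stuck to the clay, on top of low biomass to begin with. The E. coli shows that the kit works, but says nothing about losses to sediment. Don't thaw all the remaining slurry tomorrow, and try a small test first.

1. Check for adsorption. Extract equal amounts of E. coli alone and mixed with sediment, plus sediment alone, ideally using spare material. Poor spike recovery points to the clay. Try lysing in 100 to 200 mM sodium phosphate at pH 8, which competes for binding sites, or adding skim milk at about 40 mg per gram. Avoid carrier DNA, which would end up in your gradient.
2. Check loading and lysis. A pellet from 10 mL can easily overload a tube meant for 0.25 to 0.5 g. Split it, heat for 10 minutes at 65 °C, beat twice for 45 seconds with cooling between, and re-extract the pellet. A substantial second yield means you were leaving DNA behind.
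3. Keep the greasy material. It is probably dodecane, and degraders can cling to it and get poured off, so catch cells from the supernatant on a 0.2 µm filter and extract that too. A chloroform cleanup of the lysate removes the oil.

If the spike recovers well and re-extraction adds little, biomass is simply low, so scale up and pool within each bottle. If recovery stays poor, switch to phosphate and CTAB lysis with phenol-chloroform, followed by PEG precipitation with glycogen. The 260/230 means little at 1 to 6 ng/µL, so ignore it for now.

You probably don't need 2 µg anyway. About 500 ng per gradient is usually workable if you locate the DNA by 16S qPCR and precipitate fractions with a carrier such as linear polyacrylamide. Keep today's extracts, load similar amounts for 13C and 12C, and process both the same way. With three times as much slurry left, even a modest improvement should get most bottles there.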